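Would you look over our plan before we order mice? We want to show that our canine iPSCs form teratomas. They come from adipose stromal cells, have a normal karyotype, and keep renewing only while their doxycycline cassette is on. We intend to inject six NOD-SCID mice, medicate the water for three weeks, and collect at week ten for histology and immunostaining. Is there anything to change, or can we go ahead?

I would change the calendar. For seven of those ten weeks, the cells will be without the thing that keeps them renewing. It is easy to assume that a host takes over that role once a graft is established, but a dependence can survive transplantation, and the tissue then wastes while you wait for it to mature.

That is the probable explanation for what happens with doxycycline-dependent pig iPSCs. Their tumors can need about seven weeks of induction to approach a centimeter, yet halve in diameter within a week of its ending. This rests on one line, so treat it as a possibility to check in dog cells. If yours act similarly, you would stop the drug with very little tissue made, and week ten could bring a misleading "no teratoma".

Keep the mice on 2 mg/mL doxycycline until each tumor is close to 10 mm, staying inside your humane limits. Only then give plain water, and measure every day. Those readings should tell you whether your grafts hold their size. Take the tissue a week later, or straight away if it falls to 5 mm or half its diameter at withdrawal. Pig grafts can show all three germ layers by staining at one week even when morphology is inconclusive, so use βIII-tubulin, smooth muscle actin and SOX17, with a dog-specific marker to confirm origin.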